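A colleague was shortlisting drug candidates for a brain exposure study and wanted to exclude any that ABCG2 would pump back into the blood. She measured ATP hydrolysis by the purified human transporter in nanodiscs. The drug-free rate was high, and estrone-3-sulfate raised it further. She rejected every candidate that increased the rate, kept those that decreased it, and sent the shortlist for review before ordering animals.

The shortlist may still contain substrates. Nanodiscs speed up ABCG2's empty cycle, so a transported drug can lower hydrolysis, probably by slowing the transporter's closure. Topotecan behaves this way, although it stimulates ABCG2 in liposomes. The estrone-3-sulfate control shows that the rate has room to rise, but other substrates need not raise it.

Before ordering animals, she should retest the retained candidates in proteoliposomes, compare absolute rates between the systems, and measure each candidate's own uptake into vesicles with and without ATP. Those transport measurements should decide the shortlist.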